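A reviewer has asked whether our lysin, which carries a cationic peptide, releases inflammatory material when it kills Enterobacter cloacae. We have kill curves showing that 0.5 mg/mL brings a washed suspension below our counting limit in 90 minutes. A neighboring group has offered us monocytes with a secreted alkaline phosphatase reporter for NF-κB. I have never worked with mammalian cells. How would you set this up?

The choice that matters most is to keep your main sample away from sterilizing filters, although cell culture colleagues will probably suggest one. It can make an active lysate look inert, perhaps because the enzyme ties bacterial fragments into large complexes. That is known for only one lysin and strain, so build in your own check.

Kill the bacteria in endotoxin-free buffer and prepare three tubes: whole lysate, supernatant from a short spin, and some of that supernatant passed through 0.22 µm. Culture 100 µL from each on agar after neutralizing the enzyme. You need blank plates after at least overnight at 37°C, so extend treatment if anything survives.

Mix each tube well and add 20 µL to 180 µL holding roughly 50,000 monocytes, with antibiotics your strain is sensitive to. Use triplicate dilutions, plus buffer, enzyme-only, untreated culture filtrate and agonist wells. Read reporter activity and viability at 20 hours.

Express readings as multiples of buffer. Give the reviewer the unfiltered result, choosing whole lysate if the spin lowered activity, and show the filtrate only as its paired comparison.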